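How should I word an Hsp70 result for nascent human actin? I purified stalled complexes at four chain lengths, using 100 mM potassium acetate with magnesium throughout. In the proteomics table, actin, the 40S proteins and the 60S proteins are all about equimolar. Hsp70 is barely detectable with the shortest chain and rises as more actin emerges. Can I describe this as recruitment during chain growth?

**Best answer:** Yes. Co-purifying Hsp70 can mislead when a harsh wash strips away the 40S and uncovers ribosomal proteins that it may bind. Your mild buffer left the subunits equimolar, so that concern does not apply.

For each length, divide Hsp70's iBAQ abundance by the mean for the large-subunit proteins, and plot these copies per ribosome with their replicate variation. Report length-dependent recruitment to the actin complexes. Add the usual qualification that chaperones can dissociate during isolation, so occupancy in cells may be higher than the amount you recovered.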